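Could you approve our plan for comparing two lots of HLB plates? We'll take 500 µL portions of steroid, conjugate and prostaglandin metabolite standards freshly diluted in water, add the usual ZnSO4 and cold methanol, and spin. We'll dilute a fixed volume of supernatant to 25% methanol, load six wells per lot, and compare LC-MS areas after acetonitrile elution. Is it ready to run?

The usual fear is that methanol will carry polar compounds straight through, but at 25% HLB retains this panel. What made me pause was keeping only a supernatant, since anything riding on sedimenting material gets left behind. In worm extracts, for instance, a clearing spin removes membranes along with the proteins attached to them. With plasma, precipitated protein probably takes bound analytes down too, and a brief proteinase K digestion beforehand improves recovery.

That loss requires protein, though, and your standards are in water. There is no protein pellet to trap them and nothing for an enzyme to digest. Run it as written, without pretreatment, transferring the same volume to every well and comparing raw areas between the lots for each compound.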